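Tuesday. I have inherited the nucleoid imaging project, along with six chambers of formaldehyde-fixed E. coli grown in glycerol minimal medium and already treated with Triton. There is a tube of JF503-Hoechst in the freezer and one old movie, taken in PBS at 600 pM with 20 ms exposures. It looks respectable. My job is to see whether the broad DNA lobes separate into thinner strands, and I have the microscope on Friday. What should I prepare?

Thin strands call for precision, which means photons. My instinct is to copy the PBS conditions, since the probe blinks by binding and I associate thiols with dark states. But needing no switching buffer does not make PBS the brightest choice. In Tris with cysteamine (MEA), this probe emits more per frame and stays bound about as long. I can expect around a third less positional scatter, which would otherwise take about twice the light collected.

On Friday morning I will mix 100 mM Tris, 100 mM MEA and 10 mM NaCl, setting pH 8.0 once the MEA is in. I can skip the oxygen scavenger.

I will film one field in PBS, wash three times, and film it again in the new mixture at the same probe concentration and settings. Photon counts and nearest-neighbour precision must be compared before I merge anything. Shorter events would warn me of induced blinking, and I also want a steady localisation rate. If both look fine, I will collect 15,000 frames per field and merge repeats.

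I cannot credit MEA itself without a matched MEA-free control, because salt, pH and buffer species change too.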